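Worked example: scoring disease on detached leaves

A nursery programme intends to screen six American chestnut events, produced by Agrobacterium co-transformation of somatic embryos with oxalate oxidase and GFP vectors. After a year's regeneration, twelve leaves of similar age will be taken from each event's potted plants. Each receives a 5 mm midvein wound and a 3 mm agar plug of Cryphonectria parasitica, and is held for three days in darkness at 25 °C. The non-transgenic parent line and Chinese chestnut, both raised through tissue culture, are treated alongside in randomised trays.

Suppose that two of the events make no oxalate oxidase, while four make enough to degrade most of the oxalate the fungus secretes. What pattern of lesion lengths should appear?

A detached leaf loses its water supply, is wounded and then waits in darkness. Kept humid, it remains alive on its reserves for three days, and its oxalate oxidase needs oxygen but no light. Senescence would have to advance far enough to disable the tissue, which is unlikely so soon and would also show in the controls. Meanwhile, hyphae enter the midvein and secrete oxalic acid, which acidifies and kills cells ahead of them. Cells with ample enzyme convert that acid to carbon dioxide and hydrogen peroxide, slowing the advance.

Could transformation itself alter the response? It would have to shift lesion length by much of the gap between American and Chinese chestnut. The cells met Agrobacterium a year earlier, GFP and vector sequences have no expected role in oxalate tolerance, and both references also passed through tissue culture. An insertion might affect one event, but hardly four alike. The two non-expressing events provide a direct check.

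Those two events should therefore develop long lesions, similar to the parent's. The four expressing events should develop clearly shorter lesions, near those of Chinese chestnut and possibly smaller. Some necrosis will remain at the wound, because the enzyme limits damage without preventing infection.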